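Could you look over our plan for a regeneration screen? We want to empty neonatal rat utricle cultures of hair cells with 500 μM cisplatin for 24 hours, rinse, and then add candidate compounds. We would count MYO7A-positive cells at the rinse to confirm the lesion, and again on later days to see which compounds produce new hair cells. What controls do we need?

First establish that your treatment removes cells. In neonatal mouse cochlea, this regimen leaves hair cells standing but almost devoid of MYO7A signal, probably through suppressed translation. A drug-free day largely restores labeling, which your screen would call regeneration. Rat utricles may differ, so run a pilot.

1. Fix treated and untreated cultures at the rinse and 24 hours later.
2. Add phalloidin and a nuclear stain.
3. Count bundles or cuticular plates above intact nuclei, regardless of MYO7A.

If these counts hold steady while MYO7A falls and rebounds, choose another way to make the lesion.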